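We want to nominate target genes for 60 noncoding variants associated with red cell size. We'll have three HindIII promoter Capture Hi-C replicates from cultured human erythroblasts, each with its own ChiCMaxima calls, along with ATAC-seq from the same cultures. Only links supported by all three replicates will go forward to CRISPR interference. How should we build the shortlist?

Much hangs on what counts as seeing something three times. A position estimated from few events carries sampling error, and the chance that every repeat picks the very same spot shrinks as repeats are added.

For you, the events are captured ligation products and the spots are fragments. One promoter loop might be called on the variant's fragment once and a few fragments away twice. Insist on identity, and that gene never gets tested.

Exact agreement between good libraries can be below 10% for ChiCMaxima. Don't move to GOTHiC just for its roughly 50%, as higher agreement need not bring better loops. Not every lab sees the same pattern, so measure it in your erythroblasts.

With trans and bait-to-bait contacts removed, calculate each call's distance to the nearest same-bait call in each other replicate. Let that distribution set your tolerance, with 20 kb as the first choice. Keep calls supported within it in all three, noting exact and tolerant agreement and their denominators, and then overlap the supported regions with your variants. At this scale, a link joins a promoter to a neighbourhood that may hold several enhancers. Use the ATAC-seq peaks to choose candidates within it, and target them separately.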